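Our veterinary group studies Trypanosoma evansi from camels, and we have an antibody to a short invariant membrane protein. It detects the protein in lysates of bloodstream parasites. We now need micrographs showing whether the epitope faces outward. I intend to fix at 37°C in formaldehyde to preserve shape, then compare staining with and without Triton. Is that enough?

Add a sample that is cooled before fixation, or both slides could be falsely blank. T. evansi has a variant surface glycoprotein coat like that of T. brucei, where warm fixation can conceal underlying proteins. Cross-linking of the coat is the suspected cause, and Triton does not restore access. Applying this to your species is an inference, so retain your warm samples for comparison.

Prepare ice-cold PBS at pH 7.5 containing 40 mM sucrose and 10 mM glucose. Tip five volumes into the parasite suspension, centrifuge at 4°C, and rinse away residual serum with more. Resuspend on ice, match the volume with ice-cold 6% paraformaldehyde, and allow 10 minutes at 0°C. Wash twice before blocking and staining.

Photograph each preparation with and without 0.1% Triton at fixed settings. Four positive slides suggest an exposed epitope. Dependence on detergent at both temperatures suggests an internal one. If only cold-fixed parasites stain, even without detergent, it probably faces outward beneath the coat. Confirm that with a label that cannot cross the membrane.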